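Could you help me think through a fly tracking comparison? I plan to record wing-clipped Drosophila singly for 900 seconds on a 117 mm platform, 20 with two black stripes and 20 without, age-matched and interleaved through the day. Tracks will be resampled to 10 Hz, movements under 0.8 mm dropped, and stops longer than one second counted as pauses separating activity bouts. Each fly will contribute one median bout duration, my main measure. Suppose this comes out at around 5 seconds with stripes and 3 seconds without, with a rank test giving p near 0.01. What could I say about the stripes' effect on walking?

You could say that stripes lengthened the typical activity bout, as you define it, from about 3 to 5 seconds, an increase of roughly two thirds. One value per fly makes the rank test appropriate, and age matching and interleaving support attributing the difference to the stripes.

The definition matters because 0.8 mm per sample at 10 Hz corresponds to 8 mm/s, so very slow movement counts as stopping. However, ordinary walking is roughly 10–25 mm/s, and a fly must stay below the cutoff for more than a second to end a bout. Brief slowdowns and quick turns will therefore not split bouts, and your measure reasonably captures sustained walking. State both thresholds with the result, along with a confidence interval for the difference.

Longer bouts would fit flies making sustained runs between the stripes, with a crossing taking several seconds. Whether they also walk farther or for more time overall depends on speed, bout number and pause length, which you can extract from the same tracks.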